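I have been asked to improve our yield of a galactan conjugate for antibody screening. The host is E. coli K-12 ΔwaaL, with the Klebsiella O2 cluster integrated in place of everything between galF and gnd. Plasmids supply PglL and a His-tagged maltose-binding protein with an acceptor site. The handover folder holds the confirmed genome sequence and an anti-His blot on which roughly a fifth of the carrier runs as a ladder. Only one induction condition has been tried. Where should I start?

I should go straight to the usual checks of glycan supply and expression balance, keeping this host.

Poor conversion would make me question the strain if it lacked only waaL. K-12 makes no O-antigen because wbbL is disrupted, but it keeps the neighbouring genes, which can hinder some foreign pathways. Deleting wbbH through wbbL is then worth trying before any tuning. Those genes lie between galF and gnd, however, and our integration replaced that whole interval. They are already gone.

First I will confirm galactan synthesis by restoring WaaL from a plasmid and immunostaining the cells, remembering that synthesis does not guarantee transfer. Next I will check PglL expression and vary it relative to the carrier. My baseline will be 1 mM IPTG at an OD600 of 0.6-0.8, then 10-12 hours at 30 °C.

For each condition, I will divide the background-corrected ladder signal by ladder plus unmodified band on an unsaturated blot, verifying the ladder with O2 antiserum and a culture lacking PglL. I will choose on purified conjugate sugar per litre, since merely making less carrier could improve the fraction.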